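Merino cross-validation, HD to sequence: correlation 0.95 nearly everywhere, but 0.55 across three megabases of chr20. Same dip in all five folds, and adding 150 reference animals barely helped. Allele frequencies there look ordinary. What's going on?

My best bet is the MHC, which sits at roughly 25 to 30 Mb on sheep chr20, depending on the assembly. Sequence variants are unusually dense there and HD markers sparse, probably too sparse to tell the many haplotypes apart, even when allele frequencies look normal. That would explain why extra animals barely helped. Its duplicated genes can also cause mismapped reads, meaning your truth genotypes may be partly wrong too.

Check the annotation, then count sequence variants and HD markers in 1 Mb windows and compare them with the chromosome's medians. Plot depth, mapping quality and heterozygosity across the dip too. Excess depth or heterozygosity with skewed allele balance indicates collapsed duplications. Remove those sites, rephase and reimpute. Poor agreement between chip and sequence calls in the same animals also points to a genotyping problem.

If the calls look clean, see whether your QC thinned HD coverage further, since Hardy-Weinberg and call rate filters often strip MHC markers. Restore any that cluster well. The remaining candidate is misassembly or misplaced markers, which shows up as SNPs in stronger LD with distant markers than with their neighbours. Drop those or remap to a newer Rambouillet assembly.

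Test fixes on the region plus 5 Mb either side, comparing the same variants before and after so that filtering alone doesn't flatter the result. If it stays poor, as it well may, keep the variants that validate individually, flag the interval as unreliable for associations and carry on. Long reads are only worthwhile if this region matters for your trait, as it might for parasite resistance.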